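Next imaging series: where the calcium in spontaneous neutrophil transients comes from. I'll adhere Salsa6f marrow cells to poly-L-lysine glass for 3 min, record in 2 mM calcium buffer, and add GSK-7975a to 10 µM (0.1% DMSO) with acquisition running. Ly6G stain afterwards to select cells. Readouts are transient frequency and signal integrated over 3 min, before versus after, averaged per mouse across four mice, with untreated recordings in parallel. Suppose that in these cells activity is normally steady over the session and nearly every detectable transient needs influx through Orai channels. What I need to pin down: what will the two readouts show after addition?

A neutrophil settled on the glass is firing at a steady rate, using calcium that enters through Orai. On addition, it experiences brief fluid movement, 0.1% DMSO and a concentration of GSK-7975a sufficient to block most Orai current. The solvent could perturb signalling, but it would have to silence most transients to mimic the drug, which is unlikely at 0.1%. Giving the parallel recordings a matching vehicle addition would cover both solvent and pipetting.

The block develops over roughly a minute or two, so the cell may finish a transient or fire again before falling quiet. Its pumps then return calcium to around the resting level. A window starting at addition will include those early events and understate the final inhibition, without changing its direction. Ly6G staining comes afterwards and cannot affect the recording.

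Both readouts should therefore fall markedly in each mouse while untreated recordings stay steady. Frequency should approach zero once the block is established, and the integral above baseline should fall with it. A raw green/red integral will fall only to its resting floor. Starting the three-minute window about two minutes after addition will show the full effect most clearly.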